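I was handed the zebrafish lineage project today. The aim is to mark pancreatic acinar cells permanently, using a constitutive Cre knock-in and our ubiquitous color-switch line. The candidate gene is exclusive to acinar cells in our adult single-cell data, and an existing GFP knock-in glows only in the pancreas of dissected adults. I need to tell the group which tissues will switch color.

Adult GFP only tells me about recent expression, while Cre records a cell's whole ancestry. I remember that mouse BCMA is specific to antibody-secreting cells in adults but flickers on in 4- to 8-cell embryos, which probably explains why BCMA-Cre labels everything. Fish have no implantation, so I will read my gene's profile one stage at a time from oocyte through cleavage, blastula and gastrula. Any early signal would warn of broad switching, without proving it. Either way, I will examine the first clutch alongside Cre-negative siblings before promising specificity.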